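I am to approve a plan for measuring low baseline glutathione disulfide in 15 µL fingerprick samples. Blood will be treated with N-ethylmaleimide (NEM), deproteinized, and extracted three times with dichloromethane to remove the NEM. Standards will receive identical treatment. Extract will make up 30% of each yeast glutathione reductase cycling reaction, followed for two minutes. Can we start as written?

I notice that the product of one step goes almost undiluted into an enzyme reaction. Leftovers travel with it, and an enzyme that works beautifully in clean buffer may struggle among them. I remember this from sequencing libraries, where an enzyme mix that opens hairpin adapters cuts poorly when added straight to a finished joining reaction. Something carried over probably inhibits it, although the component is unknown.

What would my leftover be? The extraction takes away one inhibitor, NEM, but probably supplies another in dissolved dichloromethane. At this proportion it costs about half the rate. Our matched standards will correct the bias, but they cannot give the signal back, so the lowest baselines may be hard to tell from the blank.

I will ask for a different solvent first. Chloroform and ethyl acetate suppress cycling still more, whereas 1-octanol barely dissolves in water and leaves about 95% of the rate. We will shake 150 µL of supernatant with 750 µL for two minutes, spin, and discard the top layer, three times over. That takes 2 mM NEM down to about 16 µM with no evaporation. I want our lowest processed standard running at least three times as fast as the blank.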